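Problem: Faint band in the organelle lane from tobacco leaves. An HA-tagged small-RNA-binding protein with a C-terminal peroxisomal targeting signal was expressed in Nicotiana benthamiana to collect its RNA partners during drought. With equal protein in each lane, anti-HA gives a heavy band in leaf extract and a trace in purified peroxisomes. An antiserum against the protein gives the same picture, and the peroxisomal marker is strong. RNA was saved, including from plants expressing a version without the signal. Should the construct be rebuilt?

The telling detail is the HA tag. Tagged proteins can deliver RNA to plant peroxisomes efficiently yet barely show there, even with their own antiserum, possibly because they are degraded or exported. The evidence is limited to Arabidopsis, so test your construct before rebuilding it. Assay a known RNA partner in replicate preparations with and without the signal. Confirm that both total extracts contain it and that marker recovery is similar. If it reaches peroxisomes only with the signal, keep the construct. Blot the fusion separately, loading more peroxisomal protein than for the marker, and report both amounts.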